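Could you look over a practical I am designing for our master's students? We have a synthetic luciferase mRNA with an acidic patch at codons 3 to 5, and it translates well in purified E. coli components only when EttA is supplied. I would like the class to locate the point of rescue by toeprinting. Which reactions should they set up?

Give them six reactions: buffer, active EttA and ATPase-deficient EttA-EQ2, each on the original mRNA and on one with the patch neutralised. Start both proteins at 5 µM.

Buffer alone may reveal no stop, probably because ribosomes fall off at the patch. EttA-EQ2 binds and stays, so it can capture them there, even though it also holds some at initiation. Students should accept an internal band only if the equivalent neutralised reaction lacks it. Experience covers few templates, so pilot yours first, lowering the mutant concentration if only the start band appears.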